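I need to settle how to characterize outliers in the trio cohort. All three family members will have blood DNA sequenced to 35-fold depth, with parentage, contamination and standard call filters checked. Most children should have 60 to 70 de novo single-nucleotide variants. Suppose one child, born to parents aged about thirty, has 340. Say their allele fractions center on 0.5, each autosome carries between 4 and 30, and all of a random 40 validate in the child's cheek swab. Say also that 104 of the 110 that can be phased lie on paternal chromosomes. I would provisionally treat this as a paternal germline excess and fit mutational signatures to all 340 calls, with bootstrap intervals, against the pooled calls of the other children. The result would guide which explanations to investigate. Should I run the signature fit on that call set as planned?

An excess of about 275 variants is far beyond counting noise, and a father of thirty cannot supply it through age, which adds only one or two mutations a year. But a signature fit will return an answer for any list of calls, so I need these to be mutations that arose where I think they did.

Sequencing errors are unlikely to reappear in a second sample. With 40 of 40 validating, the false fraction is probably below about 7%. An expanded blood clone is harder to exclude that way, because it could push somatic variants toward an allele fraction of 0.5, and cheek swabs contain white cells. However, mutations acquired in blood, or in the early embryo, should fall about equally on the two parental copies. A split of 104 to 6 rules them out as the main source.

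Could these be inherited variants that were missed in the father? They would be heterozygous, present in the cheek and paternally phased. Yet a deletion or loss of heterozygosity in his blood would concentrate them in a few regions, whereas every autosome contributes and none has more than 30. Random failure to sample one allele is very rare at 35-fold depth, and the parentage check excludes the wrong father.

The numbers also agree with one another. An ordinary child has roughly 13 maternal mutations. If the whole excess were paternal, I would expect about four maternal calls among 110, and six is comfortably close. The ordinary mutations will dilute any unusual spectrum, but they make up only a fifth of the set, and the other children show what that background looks like. Keeping only the phased paternal calls would discard over two thirds of my data for little gain in purity.

I am confident in the provisional paternal germline reading, though less sure that 340 mutations will separate similar signatures, which the bootstrap intervals should help reveal. I will run the fit on all 340 as planned and use it to choose which explanations to investigate.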